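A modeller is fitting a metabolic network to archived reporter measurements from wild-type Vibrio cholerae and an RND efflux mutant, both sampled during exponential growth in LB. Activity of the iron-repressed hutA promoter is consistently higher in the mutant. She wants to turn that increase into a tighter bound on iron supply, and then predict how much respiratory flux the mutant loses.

The bound depends on what generates the signal. As a simple approximation, write the activity of promoter i as

Yᵢ = Bᵢ × Fᵢ × Cᵢ,

where B is basal strength, F is relief from Fur repression, and C is induction by the envelope stress regulator CpxR. Dividing mutant by wild type cancels B:

Rᵢ = (F ratio) × (C ratio).

One measurement leaves two unknowns, because efflux loss activates Cpx, which induces *hutA*. Added iron cannot separate them, since it lowers both F and C. It presumably quiets Cpx by repressing vibriobactin synthesis, whose removal also turns Cpx off.

Two measurements do separate them. Deleting *cpxR* in both strains sets C to one, leaving the F ratio. Measuring *irgA*, *tonB1* and *vibF*, once shown to respond to chelation, tests Fur independently, because shortage should raise them together.

In LB, expect a flat panel and a *hutA* ratio near one without CpxR, which justifies no tighter bound. That expectation rests on one background, so she should request both measurements. Local iron loss from respiratory proteins would remain possible.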